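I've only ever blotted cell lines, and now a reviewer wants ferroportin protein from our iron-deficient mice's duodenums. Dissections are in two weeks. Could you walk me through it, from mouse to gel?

Use a crude membrane fraction from proximal duodenal scrapings, and don't boil it, because ferroportin aggregates. Rehearse on spare mice this week with an antibody validated in knockout mouse tissue.

1. Collect deficient and control mice at the same time of day, one at a time. Save liver for hepcidin mRNA and iron.
2. Take the first 2 to 3 cm after the pylorus, where expression is highest, and trim off all pancreas.
3. Flush with ice-cold PBS containing protease inhibitors, open on a chilled plate and scrape off the mucosa with a slide. Snap-freeze within about five minutes, since gut degrades much faster than cultured cells.
4. Homogenise from frozen in 0.5 to 1 mL of cold 250 mM sucrose, 10 mM HEPES pH 7.4 and 1 mM EDTA, with double-strength inhibitor cocktail and fresh 1 mM PMSF.
5. Spin at 1,000 g for 10 minutes, then spin the supernatant at 100,000 g for 45 minutes, both at 4°C.
6. Resuspend the pellet in 50 to 100 µL of RIPA with inhibitors, measure protein by BCA and store single-use aliquots at −80°C.
7. Incubate 20 to 40 µg in reducing Laemmli buffer for 30 minutes at room temperature. Run on a 10% gel, wet-transfer to PVDF and normalise to a total protein stain.

Expect a broad band around 60 to 70 kDa, stronger in deficient mice. Include spleen or ferroportin-transfected cells as a positive control, allowing for size differences from glycosylation.

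If the rehearsal gives a weak band with smaller fragments, try isolating villi, since scraping can expose fragile proteins to digestive proteases. Wash opened pieces well, rotate for 30 minutes at 4°C in calcium- and magnesium-free PBS with 2 mM EDTA and inhibitors, then shake the villi into fresh PBS, pellet and homogenise.

Without an ultracentrifuge, homogenise directly in RIPA with inhibitors, clear at 14,000 g for 15 minutes and load about 50 µg. This often suffices in deficient mice, although controls may be faint.

Before scraping, fix a small ring from each duodenum. If the blot disappoints, basolateral staining could answer the reviewer without another cohort.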